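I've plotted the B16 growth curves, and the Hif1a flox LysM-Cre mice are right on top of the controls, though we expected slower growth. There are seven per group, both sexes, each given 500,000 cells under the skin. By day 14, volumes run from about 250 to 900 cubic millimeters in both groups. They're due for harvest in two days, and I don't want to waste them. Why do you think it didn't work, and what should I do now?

The experiment may well have worked, with myeloid HIF-1 alpha having little effect on B16 growth under these conditions. Its loss can slow PyMT mammary tumors by relieving T cell suppression. B16 is poorly immunogenic, and 500,000 cells can outrun what little response there is.

You could also be missing a modest effect. With seven per group and that spread, you would reliably detect only something like a halving of volume. Plot the individual mice by sex and cage, but don't trust statistics on such small subgroups. The third possibility is incomplete deletion, since LysM-Cre may target fewer myeloid cells in tumors than in healthy blood or spleen. That may not hold for B16, but the harvest can settle it.

Harvest on schedule, or earlier for any approaching your size or ulceration limits, as the largest could double by then. Book the sorter today and plan to weigh every tumor, fix a slice, freeze a piece and digest a weighed portion. Use counting beads and stain for viability, CD45, CD11b, Ly6G, Ly6C, F4/80, MHC II, arginase 1, CD3, CD4 and CD8. Restimulate some cells for four hours with PMA, ionomycin and brefeldin A for interferon gamma. If your protocol covers it, give pimonidazole at 60 mg/kg an hour before harvest to map hypoxia.

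Above all, sort tumor macrophages from at least three mice per genotype and measure loss of the floxed exon by genomic qPCR. HIF-1 alpha protein degrades too quickly to be useful after a digest. Keep RNA for Arg1, Vegfa and Slc2a1, ear tissue for regenotyping, and frozen marrow for later suppression assays.

If deletion is poor, try breeding flox over null, as a second Cre copy may not close the gap. If deletion is good and T cells look more active, repeat with 100,000 cells and about 20 sex-matched littermates per group, adding anti-PD-1 or using B16-OVA to give immunity a chance. If deletion is good and nothing shifts, accept the negative result for B16 and consider MC38 or a PyMT-derived line.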